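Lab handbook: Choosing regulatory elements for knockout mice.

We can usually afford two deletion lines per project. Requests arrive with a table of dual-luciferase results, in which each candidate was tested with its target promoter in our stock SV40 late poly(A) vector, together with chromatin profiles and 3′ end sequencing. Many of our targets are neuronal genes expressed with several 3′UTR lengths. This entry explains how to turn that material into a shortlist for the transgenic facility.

Do not rank candidates on the stock vector alone. Its SV40 site processes almost every transcript, so an enhancer that works by improving cleavage at a weak site would be discarded.

1. Locate the target's proximal polyadenylation site. A short-isoform share below roughly 30% in most cell types suggests that it is weak.

2. Build four native-promoter reporters, which is the step that matters most. A has SV40 alone, B has SV40 plus the enhancer, C has the proximal site alone, and D has that site plus the enhancer. Remove the SV40 site completely from C and D. Insert only about 100 base pairs, keeping upstream and downstream processing elements, because a full 3′UTR introduces stability effects.

3. Transfect equimolar amounts so that copy numbers match, and normalize the activities. B/A estimates transcription, and (D/B)/(C/A) estimates processing. Always give the net change, D/C, because a drop in B alone inflates the processing ratio.

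4. Verify cleavage using linearized plasmids, DNase-treated RNA and random-primed cDNA, which captures transcripts lacking tails. Divide qPCR signal beyond the site by signal within luciferase. The enhancer should lower this read-through at the weak site. Use actinomycin D and 5′ RACE to exclude altered stability or start sites.

5. Perturb the endogenous element in cultured cells, both at rest and with its transcription factors activated, since an effect may require stimulation. Measure total mRNA and the long-to-total ratio, or run a northern blot. Isoforms can shift while total mRNA and protein barely move.

6. Shortlist elements with a confirmed effect of either kind, and plan isoform measurements in the mice. Label any SV40-only negative as "no transcriptional enhancement detected, processing untested."

Direct evidence for this mechanism is narrow, and distal sites respond inconsistently. Let steps 4 and 5 establish it for your gene before you commit animals.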